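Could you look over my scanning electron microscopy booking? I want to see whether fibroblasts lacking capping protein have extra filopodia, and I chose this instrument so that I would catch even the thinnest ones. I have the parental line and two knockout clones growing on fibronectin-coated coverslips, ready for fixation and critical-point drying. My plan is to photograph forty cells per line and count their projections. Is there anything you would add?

Add two more surfaces before you use the booking. Higher resolution only helps with filopodia that have formed, and fibronectin can keep the extra ones from forming. Knockout fibroblasts tend to anchor there with many large adhesions and thick stress fibers, yet can produce numerous filopodia where they grip poorly.

Seed all three lines at low density on plain glass, on poly-L-lysine and on fresh fibronectin coverslips. Match the serum and plating time throughout. Treat plain glass and poly-L-lysine as your main test, and exchange solutions gently during fixation and dehydration, because those knockouts will detach easily.

For each coating, work out knockout minus parental filopodia per cell. Then ask whether that gap widens as adhesion weakens. How much it should widen is not established.

Prepare two companion sets as well. Stain one with phalloidin and a vinculin antibody to look for heavy anchoring on fibronectin. Film the other alive on the weaker surfaces, since a micrograph cannot reliably separate a filopodium from a retraction fiber. Give the coating beside every result.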